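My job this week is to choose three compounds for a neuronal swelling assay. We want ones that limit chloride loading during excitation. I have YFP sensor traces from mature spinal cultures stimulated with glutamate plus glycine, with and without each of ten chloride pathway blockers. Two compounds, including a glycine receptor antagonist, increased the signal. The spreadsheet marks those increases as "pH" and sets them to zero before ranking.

The stimulus contains glycine alongside glutamate, and that catches my eye. Open glycine receptors provide a shunt that restrains glutamate's depolarization. Blocking them could let the voltage climb much further and pull more chloride through other routes. At room temperature the passive level is [Cl]out × 10^(Vm/59), with Vm in millivolts, so an extra 20 mV roughly doubles it. Those zeros might conceal compounds that worsen the very loading we want to prevent. Even an apparent winner might be raising resting chloride.

I will restore the original values, then run each compound by itself after a stable period in tetrodotoxin and matched vehicle. Once the ratio stops moving, I will log the offset and measure the stimulated response from there.

The shortlist depends mostly on two things. One is whether each increase survives when I exchange chloride for gluconate, leaving about 8 mM outside. Losing it would favor real entry, while keeping it would suggest pH or the compound's optical properties. I will include a pH dye because the exchange is not necessarily neutral. The other is what current clamp shows for compound, stimulus and both together. Extra depolarization would make an increase understandable. A reduced signal at unchanged voltage would tell me that a candidate does more than dampen excitation.

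I also need resting and chloride reversal potentials from gramicidin patches. If these cells are so loaded that reversal stays above Vm, passive influx cannot be the explanation. A minute in 20 mM potassium will show whether depolarizing them gives a similar rise, although reduced KCC2 extrusion will contribute.

My table will have separate columns for baseline, peak and recovery, and I will compare compounds sharing a target, since none is clean. I will favor those that reduce overall loading. The causal evidence for voltage is limited, so any decisive case gets repeated under voltage clamp, and I will not assume the ranking transfers to tissue.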